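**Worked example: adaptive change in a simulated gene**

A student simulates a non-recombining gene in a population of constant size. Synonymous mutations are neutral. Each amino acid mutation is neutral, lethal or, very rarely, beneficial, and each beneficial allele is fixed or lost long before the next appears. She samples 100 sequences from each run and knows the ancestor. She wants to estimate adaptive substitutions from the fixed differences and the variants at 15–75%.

Before choosing a frequency window, ask what can reach fixation without being beneficial. In linked sequence where weakly deleterious mutations are common, sweeps fix some of them. Their signal lies among high-frequency polymorphisms, so an upper cutoff tends to overstate adaptation.

This model contains no weakly deleterious mutations. Its harmful changes are lethal, and a lethal allele cannot ride a sweep. Every non-adaptive fixation is therefore neutral, and intermediate-frequency variants represent that class properly. The student should proceed with the conventional window.

She first counts non-synonymous and synonymous fixations, kA and kS. She next counts the corresponding polymorphisms with derived frequencies of 15–75%, PA and PS. The McDonald–Kreitman estimate is then

a = kA − kS × PA/(PS + 1).

The subtracted term estimates the neutral amino acid fixations, and the added one prevents division by zero. A sample taken just after a sweep may contain few variants, so she should report her counts and the spread across runs. She can check the estimates against the beneficial fixations logged by the simulator.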